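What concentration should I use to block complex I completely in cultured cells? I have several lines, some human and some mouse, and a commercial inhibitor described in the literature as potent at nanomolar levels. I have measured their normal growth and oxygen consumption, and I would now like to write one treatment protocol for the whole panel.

Most people apply a published dose throughout, but potency transfers poorly between models, and a nanomolar figure can underdose a hundredfold. Instead, titrate each line against maximal respiration, uncoupled with optimised FCCP. Deduct the oxygen consumption that survives rotenone and antimycin A, and select the lowest concentration leaving virtually nothing relative to vehicle. Then expose isogenic complex I knockouts to it for three days, supplying pyruvate and uridine. If their growth suffers, the drug is hitting something else. Let that test decide specificity, since the size of the dose cannot.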